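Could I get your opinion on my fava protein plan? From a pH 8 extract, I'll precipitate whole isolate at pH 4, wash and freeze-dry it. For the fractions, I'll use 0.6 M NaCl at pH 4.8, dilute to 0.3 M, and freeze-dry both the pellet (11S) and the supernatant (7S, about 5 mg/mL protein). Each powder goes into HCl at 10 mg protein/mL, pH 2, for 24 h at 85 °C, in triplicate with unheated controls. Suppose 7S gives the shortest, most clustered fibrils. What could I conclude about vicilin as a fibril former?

The comparison assumes that the three proteins are heated in the same solution, so it matters what else each powder contains. Freeze-drying removes water but leaves salt. The 7S supernatant contains 0.3 M NaCl, or about 17.5 mg/mL, alongside only 5 mg/mL protein. Without desalting, the powder will therefore carry about 3.5 g of salt per gram of protein. Reconstituting it at 10 mg protein/mL gives roughly 0.6 M NaCl.

The other samples receive far less. The 11S pellet retains only the liquid trapped within it, which at a rough 3 to 5 mL per gram of protein would contribute about 10 to 15 mM NaCl after reconstitution. The washed isolate contributes very little. Acid adjustment adds some tens of millimolar chloride to all three, which does not close the gap.

This difference is large enough to determine the outcome. At pH 2, proteins and their hydrolysis fragments are positively charged, and repulsion favours orderly growth into long, separate fibrils. Even around 0.1 M salt can change assembly, and 0.6 M screens that repulsion strongly, typically favouring short, curly fibrils and clumping. That is the very appearance proposed for 7S. Unheated controls would not separate the explanations, because the salt acts on assembly during heating.

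The result would show only that a vicilin-enriched fraction forms short, clustered fibrils in about 0.6 M NaCl. It would not show that vicilin is inherently a poorer or different fibril former, and salt is the likeliest major contributor. Dialyse or diafilter the fractions before drying, then confirm similar conductivity in all three solutions at pH 2. Running desalted 7S with and without 0.6 M NaCl, alongside 11S and isolate treated the same way, would separate the salt effect from the protein effect.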